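Observational conditioning is meant to measure how watching other mice receive shocks strengthens a mouse's own fear learning. Housing C57BL/6J observers alone from the day before watching weakens their later learning, for unknown reasons, although the training is unchanged.

Fluorescence from frozen and thawed leaves is used to rank cereals for hardiness. Late-winter leaves predict survival better than newly hardened ones, possibly because their membranes need natural frosts first. Both assays depend on what their subjects experienced beforehand.

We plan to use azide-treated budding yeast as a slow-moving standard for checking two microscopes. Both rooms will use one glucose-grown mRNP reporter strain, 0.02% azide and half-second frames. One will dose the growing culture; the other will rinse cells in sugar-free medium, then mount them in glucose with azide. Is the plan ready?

This standard is alive and prepared in two ways, so a shared dose need not make it uniform. The rinse, like the housing or the weather, is an earlier experience that the test may register. Its direction is a fact about yeast: direct azide lowers mRNP diffusion by roughly 60%, but azide after washing by roughly 30%, perhaps through differences in cytosolic acidification. The second microscope would read high and be wrongly blamed.

Write delivery into the standard's definition. Dose one growing culture directly, divide it between the rooms, and image both portions at 30 minutes, with untreated cells at the same medium pH. If rinsing must be introduced later, first run both preparations side by side on one instrument.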